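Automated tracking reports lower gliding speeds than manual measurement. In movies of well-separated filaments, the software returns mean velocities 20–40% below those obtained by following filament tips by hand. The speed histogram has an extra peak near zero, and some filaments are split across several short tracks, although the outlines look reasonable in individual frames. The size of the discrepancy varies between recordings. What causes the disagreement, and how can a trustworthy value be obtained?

The software is probably averaging in stuck filaments and pauses that manual measurement skips, producing the peak near zero. Broken tracks add error, especially if fast filaments exceed the linking distance.

- Overlay the slowest tracks on the movie. If those filaments really are stationary, classify them separately using net displacement. If they move, fix the tracking.
- Set the linking distance to about twice the expected step, allow gaps of one or two frames, and require roughly ten frames per track.
- Check each recording's pixel size and timestamps, and aim for two to five pixels of movement per frame.

Validate against 20 randomly chosen filaments tracked by hand, since people favour smooth movers. Report the median moving speed, motile fraction and cutoff, using identical criteria across recordings.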